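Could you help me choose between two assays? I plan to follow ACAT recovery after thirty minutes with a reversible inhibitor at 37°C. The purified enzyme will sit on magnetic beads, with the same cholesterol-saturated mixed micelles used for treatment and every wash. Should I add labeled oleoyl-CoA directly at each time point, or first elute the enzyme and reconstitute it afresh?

You are judging an enzyme by its product, so ask whether the treatment could alter anything else needed to make that product. Such changes get credited to the wrong process. Oxidants, for instance, can make a bacterial promoter look weakly induced, probably by harming the reporter enzyme or its production.

With ACAT, the danger is that living cells build up cholesterol beside the blocked enzyme. An oleate pulse after washout then overshoots, which is why cell samples need solubilizing into micelles.

That requires a cell to deliver the cholesterol, and your beads have none. Treated and vehicle enzyme see the same supply, renewed at every wash, so reconstitution would gain you nothing. Add the label directly, stop within the linear range, and express the ester formed as a percentage of time-matched vehicle.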